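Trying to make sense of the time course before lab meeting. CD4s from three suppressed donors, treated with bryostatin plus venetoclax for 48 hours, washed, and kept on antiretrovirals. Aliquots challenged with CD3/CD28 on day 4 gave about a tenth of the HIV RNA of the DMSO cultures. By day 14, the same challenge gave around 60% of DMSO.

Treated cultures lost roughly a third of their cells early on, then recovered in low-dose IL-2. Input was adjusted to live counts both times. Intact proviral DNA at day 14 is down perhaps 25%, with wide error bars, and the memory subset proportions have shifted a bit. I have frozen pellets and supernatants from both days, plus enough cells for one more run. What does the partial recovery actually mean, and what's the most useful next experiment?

Most likely, much of the day 4 drop was temporary unresponsiveness to your challenge. Bryostatin downregulates PKC, which CD3/CD28 signalling needs, so two days after washout, surviving infected cells could make little RNA. As signalling recovers, so does the readout. Adjusting live counts doesn't correct for that.

Day 14 is therefore the better estimate. A 40% RNA reduction and perhaps 25% less intact DNA are compatible with modest killing, but three donors and those error bars don't establish it. Subset shifts or lingering suppression could also explain the gap. Regrowth of infected cells is a less likely explanation for the rebound, because they would have to outgrow their neighbours about sixfold.

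Start with the freezer. Run intact proviral DNA on both days' pellets together, with as many replicate wells as the DNA allows. A modest, similar reduction on both days favours temporary suppression, whereas a fall near 90% followed by recovery favours depletion and regrowth. If the supernatants are post-challenge, measure IL-2 and TNF, which should be low on day 4 and recover if the cells were refractory.

For the last run, I'd do the following:

- Compare DMSO, bryostatin alone, venetoclax alone and the combination within each donor, since bryostatin's own effect may differ between them. If cells are short, drop venetoclax alone first.
- Challenge on days 4 and 14, adding day 21 if possible. Aim for four to six wells of a million cells each, plus unstimulated controls.
- Measure cytokines, memory subsets, absolute counts and intact DNA alongside HIV RNA. Don't rely on CD69, because bryostatin itself induces it.

If bryostatin alone reproduces the dip and recovery without DNA loss, you've explained the time course. A lasting further fall in both RNA and intact DNA with the combination would support selective killing. Where bryostatin alone still lowers RNA, especially to near the quantification limit, it might hide venetoclax's contribution, so treat a lack of further reduction in that donor as inconclusive and check the DNA.

At lab meeting, I'd say: "Inducible RNA falls sharply and then largely recovers, probably because bryostatin temporarily blunts restimulation. A modest reservoir reduction is possible but unproven."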